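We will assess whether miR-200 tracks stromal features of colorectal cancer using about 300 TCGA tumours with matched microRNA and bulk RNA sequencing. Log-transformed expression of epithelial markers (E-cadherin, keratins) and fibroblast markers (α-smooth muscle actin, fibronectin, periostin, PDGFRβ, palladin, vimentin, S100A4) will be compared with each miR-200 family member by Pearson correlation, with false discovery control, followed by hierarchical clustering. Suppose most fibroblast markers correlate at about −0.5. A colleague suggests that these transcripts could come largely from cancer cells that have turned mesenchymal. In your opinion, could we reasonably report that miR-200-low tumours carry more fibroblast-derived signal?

If this conclusion proved wrong despite tidy statistics, the likeliest culprit would be assigning transcripts to a cell type, which neither false discovery control nor clustering can check. Your colleague's mechanism is real: losing miR-200 releases ZEB1 and ZEB2, which can induce vimentin and fibronectin in cancer cells.

For that to overturn your reading, though, converted cancer cells would have to supply much of the variation across most of the panel. In colorectal tumours, the transition is usually partial and concentrated in a minority of cells at the invasive front. Fibroblasts and related perivascular cells are abundant and express periostin, PDGFRβ and α-smooth muscle actin far more strongly. A small population expressing these genes weakly is unlikely to outweigh them. Vimentin and S100A4 are less informative, since leukocytes also make them, so I would rest the argument on the more specific markers.

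The other risk is reading regulation into the correlation. Because miR-200 is largely epithelial, more stroma dilutes it while raising fibroblast transcripts. That could plausibly produce much of a −0.5 correlation without any change inside cancer cells. It limits the mechanistic interpretation, but it is fully consistent with your proposed statement.

So yes, you can reasonably report that miR-200-low tumours carry more fibroblast-derived signal, most likely because they contain more stroma. Show that periostin, PDGFRβ and α-smooth muscle actin follow the trend, and describe it as an association with tissue composition, without claiming that miR-200 loss recruits fibroblasts or demonstrates mesenchymal conversion.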